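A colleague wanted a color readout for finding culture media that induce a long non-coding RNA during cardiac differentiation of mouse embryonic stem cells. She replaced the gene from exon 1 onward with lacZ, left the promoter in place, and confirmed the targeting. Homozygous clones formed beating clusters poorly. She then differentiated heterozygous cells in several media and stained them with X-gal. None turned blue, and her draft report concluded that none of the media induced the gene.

Her conclusion is premature, because nobody has shown that this allele can report. The differentiation defect could follow from losing the RNA even if lacZ were never made. Mouse Hotair illustrates the distinction. Replacing nearly all of it from exon 1 alters the tail vertebrae but fails to report, although the promoter remains. An allele starting in exon 2 alters the same vertebrae and stains faithfully.

She should repeat the staining with parental cells and a proven lacZ line, and measure the endogenous RNA in parental cells in each medium on the same day. If the RNA appears and the control turns blue while her heterozygotes stay blank, the allele is suspect. If the RNA is also absent, other times or media are worth trying.

Should the allele fail, she can measure RNA directly or insert lacZ from exon 2, with its own start codon and Kozak consensus, preserving the first exon and intron. That design may leave functional RNA, so her original clones remain the better nulls.

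Exon 1 designs often succeed, and failure is directly documented at only one locus. She should test before rebuilding.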